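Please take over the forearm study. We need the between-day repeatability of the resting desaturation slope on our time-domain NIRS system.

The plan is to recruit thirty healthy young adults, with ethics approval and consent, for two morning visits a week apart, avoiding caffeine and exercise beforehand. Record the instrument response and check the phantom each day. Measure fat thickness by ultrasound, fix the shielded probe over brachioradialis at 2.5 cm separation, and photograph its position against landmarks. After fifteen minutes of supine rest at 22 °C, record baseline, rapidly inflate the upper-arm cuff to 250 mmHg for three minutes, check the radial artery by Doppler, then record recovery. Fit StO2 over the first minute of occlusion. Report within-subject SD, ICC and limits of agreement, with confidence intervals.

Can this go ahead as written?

The slope reflects how quickly haem proteins in the sampled tissue lose oxygen, so I first considered what besides muscle metabolism could move it. Myoglobin and haemoglobin are practically indistinguishable at these wavelengths. That would complicate a claim about blood saturation alone, but both contribute at each visit, and you want the repeatability of their combined signal.

Skin and fat could flatten the slope, and stable differences in fat thickness could flatter the ICC by widening the spread between people. However, forearm fat is usually thin in young adults, photon timing helps separate absorption from scattering, and 2.5 cm should give useful sensitivity to brachioradialis. Ultrasound will identify exceptions, while the within-subject SD and limits of agreement do not depend on that spread.

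Continued arterial inflow would hide desaturation, and slow inflation would trap extra blood in the arm. Rapid inflation to 250 mmHg should prevent both in healthy volunteers, with Doppler confirming that flow has stopped. Some blood may redistribute in the opening seconds, but a fixed fitting window makes that part of the measurement you are characterising. Resting muscle is also unlikely to reach a plateau within the first minute.

Instrument drift, stray light and probe relocation could all resemble biological variation between days. The daily instrument response, phantom check, shielding and photographs address these, and any remaining placement error properly belongs in your estimate. Morning visits and supine rest at a fixed temperature limit changes in perfusion and metabolism, and a three-minute occlusion is very unlikely to have an effect a week later. Thirty pairs should establish the within-subject SD to roughly 25 percent either way, which is useful precision.

I would go ahead as written. I am fairly confident that the risk of a misleading estimate is low for this system, muscle and population, because the plausible disturbances are either controlled already or form part of the variation you want to measure.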